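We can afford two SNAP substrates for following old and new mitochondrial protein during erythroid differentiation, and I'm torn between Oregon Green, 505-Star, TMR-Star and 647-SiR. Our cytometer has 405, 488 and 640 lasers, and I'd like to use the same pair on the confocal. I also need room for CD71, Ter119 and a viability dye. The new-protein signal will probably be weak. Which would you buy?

I would buy SNAP-Cell 647-SiR for new protein and SNAP-Cell Oregon Green for old. SiR suits the weak signal because it has low background, and both autofluorescence and haemoglobin absorption are low in far red. The abundant old pool can better tolerate green, though lysosomal acid can quench it before the protein is destroyed.

TMR-Star is poorly excited without a 561 laser. 505-Star is a reasonable alternative green, particularly if bleaching during repeated confocal imaging is your main concern.

For the rest of the panel, I would use:

- CD71 in PE-Cy7, excited at 488, titrated down because erythroblasts stain very brightly.
- Ter119 in BV421, which stays clear of SiR.
- A fixable aqua viability dye, excited at 405.

Avoid APC and Alexa Fluor 647, which share SiR's detector, and BV650 and PerCP-Cy5.5, which spill into it.

Label old protein with 5 µM Oregon Green for 30 minutes at 37°C, then cover remaining sites with 10 µM SNAP-Cell Block for 20 to 30 minutes. Wash thoroughly, chase, and label with 1 to 3 µM SiR for 30 minutes, followed by a 30-minute washout.

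Include a zero-chase sample, since any old protein left unoccupied will look new. If you can't afford blocker, increase the green labelling until that control reaches background. Compare within CD71/Ter119 gates, as cells shrink and lose mitochondria while maturing.

Mitophagy during the washout could make synthesis look low, though it may be too slow to matter here. Check once against cells washed cold and read immediately. If background-subtracted SiR falls, and 20 nM bafilomycin A slows the fall, use the shortest washout that clears background.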